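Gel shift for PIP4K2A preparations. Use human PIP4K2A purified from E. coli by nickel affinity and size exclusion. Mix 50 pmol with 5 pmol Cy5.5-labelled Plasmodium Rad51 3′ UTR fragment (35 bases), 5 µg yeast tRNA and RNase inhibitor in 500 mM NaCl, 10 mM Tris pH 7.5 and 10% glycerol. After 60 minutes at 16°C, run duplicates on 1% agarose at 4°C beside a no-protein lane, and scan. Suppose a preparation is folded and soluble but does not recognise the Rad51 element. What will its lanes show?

The scanner sees only dye, so we follow our 5 pmol of probe, roughly 60 ng. It meets a tenfold excess of protein, which might grab any RNA. But we also have about 200 pmol of tRNA, nearly ninety times the probe by mass, and 500 mM salt weakens electrostatic binding. The salt disperses in the gel, but any indiscriminate sites will still mostly meet tRNA.

Could the dye stick instead? Salt wouldn't prevent that, but a distinct band needs a complex that survives electrophoresis. Weak dye contacts with folded, soluble protein should fall apart, and we have little aggregate to trap probe in the well.

Could a bacterial contaminant take it? Hfq can accompany nickel purification and binds AU-rich RNA, but shifting most of the probe would need it to be roughly a tenth of the protein mass, which is unlikely after size exclusion. A trace would shift only a little.

So the probe should stay free and run towards the anode. We expect both duplicate lanes to show one fast band at about the position and intensity of the no-protein control, with no substantial shifted band. The salt may broaden it somewhat in all lanes alike.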